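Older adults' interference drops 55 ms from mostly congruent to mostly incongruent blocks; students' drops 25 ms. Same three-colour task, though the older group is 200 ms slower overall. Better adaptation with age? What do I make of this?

I wouldn't call it better adaptation yet. My best bet is that the older adults have more interference to begin with, so a similar proportional adjustment buys more milliseconds. Dropping from 165 to 110 ms and from 75 to 50 ms would give exactly your numbers, and both are reductions of a third. Look at those four interference scores first, and check the confidence interval on the age by block by congruency interaction, because differences of differences are noisy.

General slowing probably contributes, but is unlikely to cover the whole gap. If students average 600 ms and older adults 800 ms, proportional slowing turns 25 ms into about 33 ms. Retest the interaction on log RTs, then on RTs z-scored within each participant. If it disappears, you have little evidence for anything beyond scaling. Check errors too, since students may show more of their effect in accuracy.

If it survives, the next candidate is contingency learning. In a mostly congruent block, each distractor predicts its own response, which inflates interference without any change in control. With three colours, the mostly incongruent block often has no equally predictive pairing. Older adults may lean more on those associations, or be more thrown by rare incongruent trials. A group gap concentrated in the mostly congruent block would fit either, and would hardly suggest better control. Also check block order and rerun without immediate stimulus repetitions.

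That rerun misses longer lags: a word can retrieve the response from its last appearance several trials back, and matches speed congruent trials especially often in mostly congruent blocks. Evidence on how much this explains is mixed, so check in your data. Before exclusions, code whether that response matches the current one, then add match and its interaction with age to a trial-level model and see whether the group gap shrinks.

To settle it, use one set of colours to create the bias (about 80% versus 20% congruent) and a separate set that stays 50% congruent in both blocks. That needs at least four colours, with block order counterbalanced. A larger scaled effect on the unbiased items would be real evidence of greater adaptation. For now, I'd report that older adults show a larger proportion congruency effect in raw RT, with the scaled analyses alongside.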